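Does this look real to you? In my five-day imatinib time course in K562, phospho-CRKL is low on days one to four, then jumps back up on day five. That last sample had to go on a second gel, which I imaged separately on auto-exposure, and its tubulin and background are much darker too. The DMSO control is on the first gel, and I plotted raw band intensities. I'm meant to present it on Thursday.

Probably not. Tubulin and background are darker too, which is what a longer auto-exposure would produce. Raw intensities can't be compared across separate blots, and day five has no control on its own gel, so you can't yet say whether there is any rebound.

Here is what I'd do before Thursday:

- Check the exposure times in the original files and calculate background-subtracted phospho-CRKL over tubulin for each lane. If the jump shrinks away, that supports an artefact, but it is only a rough check because the antibodies were not necessarily exposed alike, and saturated bands won't quantify.
- Rerun DMSO and all five days on one gel with equal protein and a single unsaturated exposure. Normalise to total CRKL if you can, then to DMSO. With an overnight primary, this takes two days.
- If lysate or lanes are short, run just DMSO, day four and day five.

If the rebound survives, check when the imatinib was last replenished and whether that sample was dying or overgrown, then repeat with fresh drug daily. Five days would be very quick for resistance.

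If you can't rerun in time, present days one to four normalised to tubulin and DMSO, and say that day five is being repeated. Sustained suppression over four days is a perfectly presentable result.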